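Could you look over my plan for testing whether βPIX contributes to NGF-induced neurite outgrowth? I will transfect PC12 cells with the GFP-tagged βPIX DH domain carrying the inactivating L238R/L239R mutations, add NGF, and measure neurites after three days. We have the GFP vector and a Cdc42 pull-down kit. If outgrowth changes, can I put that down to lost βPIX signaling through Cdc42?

Not yet. Overexpressing that dead fragment raises active Cdc42 in PC12 cells, probably by releasing endogenous exchange factors from inhibition by myosin II. Results differ between labs, so test your cultures. Transfect the fragment and GFP alone in parallel, harvest together, and compare Cdc42-GTP divided by total Cdc42. Check myosin association too. One option is to precipitate endogenous βPIX with an antibody binding outside the DH domain and blot for both proteins, comparing myosin IIB per recovered βPIX. Call the fragment a Cdc42 inhibitor only if it reproducibly brings activity below GFP alone.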